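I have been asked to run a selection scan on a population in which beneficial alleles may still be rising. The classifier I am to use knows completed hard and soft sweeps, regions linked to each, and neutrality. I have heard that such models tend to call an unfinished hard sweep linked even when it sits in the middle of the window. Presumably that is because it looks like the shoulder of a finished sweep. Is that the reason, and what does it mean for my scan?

These data arise when genomes are sampled before a favored allele fixes, leaving one common haplotype among varied others. The shoulder of a finished sweep can look similar, so my explanation is plausible. Still, I was treating a hypothesis as settled. I would see the same calls if the linked classes simply absorbed faint or unfamiliar patterns.

The behavior is clearer than its cause. In simulated mosquito populations, models like mine miss most centered partial hard sweeps, generally calling them linked and rarely soft. Findings vary from lab to lab, so I need my own numbers.

I will simulate a few hundred centered hard sweeps at each of 0.3, 0.6 and 0.9 final frequency under our population's history, with completed and neutral controls. If mislabeling is common, I will retrain with partial hard, partial soft and a linked class for each, which can recover most of the losses. I will switch models provided held-out detection improves with few extra false positives and little harm to the original classes.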